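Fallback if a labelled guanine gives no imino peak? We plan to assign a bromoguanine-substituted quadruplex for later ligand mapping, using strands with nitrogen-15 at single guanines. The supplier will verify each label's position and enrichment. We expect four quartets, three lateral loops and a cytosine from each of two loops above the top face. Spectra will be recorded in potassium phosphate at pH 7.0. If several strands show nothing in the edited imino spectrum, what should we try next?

Best answer: Failed labelling is the obvious suspect, but your supplier's checks take care of it. See instead whether the blank positions cluster around something that can change its charge. One site hopping between two states modulates every nucleus nearby, and at intermediate speeds a whole patch of the molecule can go dark. Isotope editing doesn't rescue such signals, because they decay during the transfer delays.

In your construct, that site would be a pair formed by the two cytosines, and the patch would be the top quartet. Four blank strands could persuade you that those guanines lie in loops around a three-quartet core. You would also lose the reporters for a likely ligand-binding face.

A quartet with a C•C pair stacked on it can lose all four imino signals near pH 7 while remaining assembled, probably owing to exchange between protonated and neutral pairs. The evidence is limited to one conformer, so test it in yours. I wouldn't start by cooling, since the loop motion can survive subzero temperatures.

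Take an unlabelled, folded sample and step it through pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4 at 25 °C. Avoid annealing again, which changes the conformer mixture, and check that the resolved aromatic peaks keep their ratios. Look for the imino area to climb from twelve protons to sixteen, most likely below pH 6. Then bring your folded, labelled samples to that pH and repeat the edited spectra. Run all four separately, because their recovered iminos may fall at nearly the same shift.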